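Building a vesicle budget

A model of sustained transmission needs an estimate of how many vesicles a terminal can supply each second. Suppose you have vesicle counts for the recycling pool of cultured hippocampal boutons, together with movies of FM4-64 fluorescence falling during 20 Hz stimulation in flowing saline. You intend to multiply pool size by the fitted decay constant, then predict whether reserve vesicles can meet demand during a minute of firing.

Secure the decay constant first. Fluorescence reports fusion only when dye escapes before membrane retrieval, and FM4-64 clings to membranes despite perfusion. If half stays behind, your predicted supply is roughly halved.

Repeat the recordings with about 1 mM Advasep-7 or Captisol, both β-cyclodextrin dye scavengers, flowing throughout stimulation. Findings differ between laboratories, so also test the faster-dissociating FM2-10 with scavenger in your cultures. If it destains no faster, put the new constant into the model. Otherwise, improve clearance before predicting any shortage of vesicles.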